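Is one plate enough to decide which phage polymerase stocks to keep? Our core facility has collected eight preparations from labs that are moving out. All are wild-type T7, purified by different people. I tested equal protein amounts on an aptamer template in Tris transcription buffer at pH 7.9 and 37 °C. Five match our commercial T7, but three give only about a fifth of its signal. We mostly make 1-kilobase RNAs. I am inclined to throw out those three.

Your reading is reasonable, and a repeat in the same buffer is enough to act on it.

Low output in that buffer can be deceptive with unfamiliar polymerases taken from phage genomes. Some work much better around pH 6.5, so they need testing there before rejection. All your tubes, however, contain wild-type T7. They share the reference enzyme's pH preference, and the buffer suits it. Differences between them point to the preparations, such as inactive protein, inaccurate concentrations or RNase contamination. There is no reason to add a pH series.

I would finish the job like this.

1. Check the protein concentrations and inspect the stocks on an SDS gel, so that you know equal protein means roughly equal intact polymerase.
2. Repeat the assay in triplicate from one master mix at pH 7.9 and 37 °C. Include the commercial enzyme and a no-enzyme blank, and keep the volume of storage buffer the same in every well.
3. Dilute the reactions equally into the same dye buffer and read within the instrument's linear range. Calculate relative output as (stock signal − blank) ÷ (commercial signal − blank).
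4. Use the stocks that pass to transcribe one of your usual 1-kilobase templates. Remove the DNA, purify the RNA, measure its mass and run a denaturing gel.
5. Multiply each mass by its full-length fraction. Keep the stocks whose usable yield meets your facility's needs, and reject any that give badly degraded RNA.

If the same three remain far below the reference, discard them. You have five promising stocks of the identical enzyme, so rescuing the poor ones is unlikely to repay the effort. Aliquot the keepers and label them with their relative output and the test date.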